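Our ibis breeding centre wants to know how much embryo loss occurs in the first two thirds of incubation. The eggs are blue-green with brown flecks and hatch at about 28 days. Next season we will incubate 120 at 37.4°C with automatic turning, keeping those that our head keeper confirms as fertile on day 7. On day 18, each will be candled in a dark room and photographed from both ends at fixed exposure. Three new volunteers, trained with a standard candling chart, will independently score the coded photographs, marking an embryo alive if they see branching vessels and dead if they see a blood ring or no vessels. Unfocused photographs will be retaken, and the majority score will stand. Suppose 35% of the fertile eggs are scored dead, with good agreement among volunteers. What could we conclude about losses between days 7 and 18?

Your keeper's check on day 7 should keep infertile eggs from being counted as deaths, and retaking unfocused photographs deals with blur. With something near 120 eggs, sampling uncertainty would be around nine percentage points either way, so chance alone would hardly turn a small loss into 35%. What matters more is whether a living embryo would reliably show your volunteers branching vessels.

By day 18, about two thirds of the way to hatching, a healthy embryo and its membranes block much of the light. Your shells add blue-green pigment and brown flecks, which absorb more light and obscure fine detail. A fixed exposure cannot compensate for the darker eggs, so a sharply focused photograph of a thriving egg may show only an air cell and a dark mass. Under your rule, that egg is dead because no vessels are visible. The keeper's success on day 7 offers limited reassurance, since an experienced person was then examining much clearer contents.

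Good agreement does not resolve this. Three beginners using the same chart on the same dark image will tend to make the same mistake, and majority voting will preserve it. For illustration, if true loss were 10% and vessels were hidden in 28% of the living eggs, you would score about 35% dead. Some recent deaths might pass as alive, but I would expect the larger error to be an overestimate. You could end up altering sound incubation conditions or, worse, discarding living ibis embryos.

I cannot tell how large that error would be, so I would conclude only that 35% showed a blood ring or no visible vessels, with true mortality unknown and possibly far lower. To get a usable estimate, have the volunteers mark dark eggs as unreadable and refer them that day for a heartbeat or movement check. Then keep incubating the eggs regardless of their photographic scores, because every one that hatches was certainly alive on day 18.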